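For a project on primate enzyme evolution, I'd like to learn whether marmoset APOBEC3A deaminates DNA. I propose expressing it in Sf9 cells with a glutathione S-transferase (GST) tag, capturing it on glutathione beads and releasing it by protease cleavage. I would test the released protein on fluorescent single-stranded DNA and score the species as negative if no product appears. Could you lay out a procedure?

Keep half of your beads uncleaved and test them too. Human APOBEC3H haplotype I, made as a GST fusion in Sf9 cells, is active on glutathione beads but has no detectable activity after elution. Whether that carries over to your enzyme, or to protease release, is an open question. If it does, you would record an evolutionary loss that came from purification.

1. Wash and divide a fresh batch, then cleave one half. Work promptly, since the bound human enzyme loses activity at 4°C.
2. Match enzyme amounts on a stained gel. If little protein was released, improve recovery first.
3. Put both samples in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, with the beads as a 50% slurry.
4. Use DNA with one cytosine, preceded by thymine. Start with 18 µL of sample and 2 µL of 1 µM DNA, incubating both reactions together for two hours at 37°C.
5. Include beads carrying a catalytic glutamate mutant, equivalent to E56A in human APOBEC3H, to reveal contaminating activity. Run uracil-containing DNA to verify detection.
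6. Treat with uracil DNA glycosylase and then mild alkali, and look for shortened DNA on a denaturing gel.

If the released protein works, use it under those conditions. If only the beads work, score the enzyme as active and continue on fresh beads.

The scientist asks, "So if it's a real deaminase, can I count on the beads to show it?"

No. They work for the human haplotype I fusion, and yours could need other conditions. They do guard against one kind of false negative for the price of a few tubes. Run both halves, and if both are blank, check the buffer, preparation and detection before scoring the species.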